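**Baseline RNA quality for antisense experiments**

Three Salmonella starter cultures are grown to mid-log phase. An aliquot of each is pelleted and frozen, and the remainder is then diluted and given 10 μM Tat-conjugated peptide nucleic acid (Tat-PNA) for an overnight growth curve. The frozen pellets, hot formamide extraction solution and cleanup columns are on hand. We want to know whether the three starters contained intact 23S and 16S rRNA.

The usual first choice is hot formamide lysis with column cleanup, and it is suitable here. That procedure can shift rRNA bands when cells have been exposed to intact Tat-PNA, which calls for lysozyme lysis and validation on treated cells. These pellets were collected before dosing and never met the conjugate.

1. Resuspend each pellet directly in the formamide solution, so that nucleases have little time to act during thawing.
2. Heat according to the standard RNAsnap protocol to release the RNA, then spin out the debris.
3. Clean the supernatant on a column to remove formamide and salts.
4. Load equal amounts, between 60 and 100 ng, on a 6% polyacrylamide gel containing 7 M urea. Include known intact RNA from the same strain, because normal rRNA patterns vary among Salmonella strains.
5. Stain with SYBR Gold and read the gel as usual. Sharp bands matching the reference indicate intact rRNA, whereas fading bands with smearing beneath them suggest degradation. No comparison of lysis methods is needed.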